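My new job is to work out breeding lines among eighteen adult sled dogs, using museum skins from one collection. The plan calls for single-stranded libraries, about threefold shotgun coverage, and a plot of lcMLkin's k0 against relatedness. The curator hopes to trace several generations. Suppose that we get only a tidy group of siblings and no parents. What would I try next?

That absence would be inferred entirely from where points land on a summary plot. A tight group shows that estimates resemble each other, but the things estimated may still differ.

In ancient human data, this program can exaggerate k0, the genome fraction without shared descent, and hide a well-covered parent and child among siblings. Nobody knows why, and I can only suspect it in dog skins. Still, I might cut more specimens looking for a parent already sequenced.

I'll therefore map sharing by position for all close pairs, however the plot looks. Starting at 1 Mb, I'll widen mismatch windows until the noise is well below a quarter of the unrelated rate, b. Parent and pup should hold near 0.75b, whereas littermates should also have long stretches at b and 0.5b. I'll inspect runs of homozygosity for inbreeding, and call shared segments after imputation with a dog panel, expecting nearly complete sharing for a parent. Generations get assigned only where segments and mismatches agree.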